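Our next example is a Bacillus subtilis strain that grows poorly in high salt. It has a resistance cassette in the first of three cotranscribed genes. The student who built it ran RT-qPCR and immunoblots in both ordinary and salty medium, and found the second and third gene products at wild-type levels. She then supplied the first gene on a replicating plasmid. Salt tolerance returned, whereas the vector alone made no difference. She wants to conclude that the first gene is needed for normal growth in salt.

She can, and I want you to see why. Ask when a rescue like this would mislead us. It takes an insertion that shuts down the genes behind it. The mutant then lacks several products, and a plasmid carrying the first gene may recombine with the chromosome and restore them all. You think you have returned one protein when you have returned three. Where that is possible, you have to examine downstream expression and the locus in the rescued cells.

Now look at her measurements. The second and third products are already normal in the mutant, including under the condition where it struggles. Her cassette has left them alone. Their loss cannot explain the defect, and there is no lost expression for a crossover to restore. So we go ahead with the standard analysis.

First, line up the wild type carrying vector, the mutant carrying vector and the mutant carrying the gene. Use the same antibiotic for plasmid selection in all three, so that its burden is shared.

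Second, start several independent cultures of each at the same density, with and without added salt. The ordinary medium tells you whether the mutant has a particular problem with salt or is simply sick.

Third, plot the natural logarithm of optical density against time and take the slope during exponential growth. That slope is your growth rate.

Fourth, compare the two mutant strains to see what the gene contributes, and compare the rescued strain with the wild type to see how complete the recovery is. Show the variation among cultures.

What does she have? Disrupting one gene impairs growth in salt while its neighbours carry on, and returning that gene repairs the defect. She should state her conclusion and move on to what the protein does. She needs no further strains to support that claim.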